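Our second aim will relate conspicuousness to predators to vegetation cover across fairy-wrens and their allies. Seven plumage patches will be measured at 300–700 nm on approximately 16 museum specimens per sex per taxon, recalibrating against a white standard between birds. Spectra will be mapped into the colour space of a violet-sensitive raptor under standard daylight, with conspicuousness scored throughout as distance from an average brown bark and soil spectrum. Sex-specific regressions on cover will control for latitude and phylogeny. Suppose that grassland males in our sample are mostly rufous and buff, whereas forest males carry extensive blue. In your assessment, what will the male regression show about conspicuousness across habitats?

The male regression should show conspicuousness increasing with vegetation cover, with blue forest males scoring well above rufous and buff grassland males.

Rufous and buff feathers, like bark and soil, reflect progressively more light towards long wavelengths, so they will lie near the reference in the raptor's colour space. Blue feathers strongly stimulate the violet and short-wavelength cones and will lie far from it. Because the blue is extensive, the difference should survive averaging across seven patches.

The single brown reference deserves a moment's thought, since forest birds are often seen against leaves. For it to create a false trend, blue would have to match foliage about as well as rufous and buff match grassland. However, leaves reflect most near 550 nm within the measured range and, like bark, return little violet or blue light. Green and brown backgrounds therefore lie much closer to each other than either does to blue plumage, and forest males would remain highly contrasting against both. Brown is also a reasonable approximation to soil and dry grass. Scoring grassland males against green growth would raise their contrast somewhat and flatten the slope, but should not close so large a gap. The reference affects the size of the estimate here, while its direction should hold.

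The precision of the slope after controlling for latitude and phylogeny will depend on how many separate lineages show the difference in habitat and colour. The method suits the aim, and the expected finding is that males in denser vegetation present greater chromatic contrast to a raptor under standard illumination.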